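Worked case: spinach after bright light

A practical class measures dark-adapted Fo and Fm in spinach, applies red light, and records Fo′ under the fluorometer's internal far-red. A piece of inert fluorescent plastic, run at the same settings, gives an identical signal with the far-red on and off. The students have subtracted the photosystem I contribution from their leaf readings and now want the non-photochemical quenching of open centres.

A hasty calculation would understate quenching on an instrument whose far-red source brightens the measuring light, because the inflated Fo′ would lie too close to Fo. Such brightening would also raise the signal from inert plastic. Here the plastic's signal stays constant, so the effect is absent and no far-red correction is needed.

The students should therefore use their values as they stand in NPQopen = (Fo/Fo′ − 1) × Fm/Fo. The last factor allows for photochemistry competing for excitation in open centres. Without it, a healthy leaf's result would be at least five times too low.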